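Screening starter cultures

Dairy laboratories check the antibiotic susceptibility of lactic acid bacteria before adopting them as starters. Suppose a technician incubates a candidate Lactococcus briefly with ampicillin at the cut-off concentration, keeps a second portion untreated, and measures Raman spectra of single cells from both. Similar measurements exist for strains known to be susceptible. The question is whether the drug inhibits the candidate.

Cells in one tube need not react alike. At barely inhibitory doses, nucleic-acid bands may strengthen and protein bands weaken in one group, while a second does the opposite and a third remains normal. Their average resembles the control, falsely suggesting resistance. A linear classifier also struggles, because one flat boundary cannot cut both ends away from the centre.

Begin with background-corrected, normalised spectra. For every cell, treated or not, calculate d = x − c, where x is its spectrum and c is the untreated mean for the same strain and day. From the susceptible strains, assign untreated cells to "no effect" and those at inhibitory doses to "effect". Fit a support vector machine with the kernel exp(−γ‖d − d′‖²), choosing γ and the cost by cross-validation within the training data. Classify the candidate's treated cells one by one, and report inhibition if "effect" holds the majority.

This behaviour is known from limited work on E. coli. For another species, look for two tails in the principal component scores of d, and test voting against averaging on withheld days. Where one direction dominates, averaging may be enough.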